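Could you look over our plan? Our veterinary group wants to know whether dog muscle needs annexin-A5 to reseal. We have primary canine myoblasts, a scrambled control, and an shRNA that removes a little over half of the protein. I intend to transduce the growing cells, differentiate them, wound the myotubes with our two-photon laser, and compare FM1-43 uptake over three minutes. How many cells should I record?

Aim for about 100 per condition across five independent experiments, but make cell loss at one hour your main endpoint. With partial depletion, up to about half the traces may creep upward or level off too high to classify, so counting clear failures can understate the defect.

First test fusion, which annexin knockdown can block. If it suffers, transduce about eight hours into differentiation. Measure depletion in myotubes by immunofluorescence.

Use gridded glass, photograph each field, and number the targets and some unwounded neighbors. Wound about one square micrometer in 2 mM calcium, at a dose most controls survive, and record the dye as planned. An hour later, find every position again. Divide missing wounded cells by all wounded cells and compare with scrambled controls, reporting repaired, unrepaired and undetermined traces alongside.

Results differ between labs, so validate this in canine cells. Neighbors should stay attached, remaining cells should pass a viability stain, and clearly unrepaired traces should predict loss. Confirm any defect with a second shRNA.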